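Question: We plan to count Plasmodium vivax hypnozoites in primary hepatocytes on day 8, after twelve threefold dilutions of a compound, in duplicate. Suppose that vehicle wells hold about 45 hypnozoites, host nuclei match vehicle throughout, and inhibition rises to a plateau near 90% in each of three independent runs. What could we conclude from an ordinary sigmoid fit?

Best answer: Small counts make people nervous, but 45 per vehicle well is within the recommended range.

You are also inferring one event from another that the treated cells must carry out, and interference with that second event can hide the first. Worm germ cells lacking two RNA regulators show a similar pattern, for unknown reasons, entering meiosis without displaying the customary marker.

With hypnozoites, the trouble comes with host damage. Poisoned hepatocytes often leave damaged parasites countable, possibly because clearance needs healthy cells. Inhibition then drops at high doses, and toxic wells need retesting at lower ones.

Your nuclei counts hold steady across the whole series, however, and so does your plateau. Reproducible inhibition without host loss is just what this assay requires. Fit all twelve concentrations, report the EC50 and maximum inhibition, and give the concentration causing 20% nuclei loss as greater than your top dose. You can conclude that the compound selectively reduces hypnozoite counts over that range.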